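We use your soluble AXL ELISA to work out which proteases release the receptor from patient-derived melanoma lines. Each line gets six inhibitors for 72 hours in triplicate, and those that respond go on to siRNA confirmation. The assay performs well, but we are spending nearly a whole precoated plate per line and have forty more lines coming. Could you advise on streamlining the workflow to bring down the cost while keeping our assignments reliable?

We suggest screening with fewer ELISA wells and saving full replication for the hits. Keep your triplicate cultures, but pool equal volumes from each set and freeze the individual supernatants. Six inhibitors plus vehicle in duplicate then take 14 wells, so five lines fit on a plate with standards and controls. Forty lines would need eight screening plates, plus dilution checks and follow-up.

- Find each line's dilution using its vehicle sample, aiming for the upper half of the curve so that inhibition remains measurable.
- Keep each line on one plate, with a standard curve and an aliquot of a common reference supernatant.
- Assay the saved triplicates for hits and borderline results. A 30% reduction is a reasonable starting cutoff, but check it against a few lines you have already assigned.
- Normalize to viable cell number, since growth inhibition over 72 hours can mimic reduced shedding. A 6 to 24 hour collection is cleaner if signal allows.
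- Retain siRNA confirmation, because inhibitor selectivity alone is insufficient for an assignment.
- Record nonresponders as unresolved, since broad inhibitors such as BB-94 and GM6001 can miss ADAM17-dependent basal shedding over several days. This may not apply to AXL, so test a few such lines with two stable ADAM17 shRNAs, confirming depletion by blot. If both reduce release, extend knockdown to the other nonresponders.

If your completed lines mostly depend on ADAM10 or ADAM17, the established AXL sheddases, you could start with a broad metalloproteinase inhibitor and an ADAM10-selective one, reserving the full panel for exceptions. Coating your own plates with a matched antibody pair is cheaper per well, but needs validation against the kit and is most worthwhile if screening will continue beyond these forty lines.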